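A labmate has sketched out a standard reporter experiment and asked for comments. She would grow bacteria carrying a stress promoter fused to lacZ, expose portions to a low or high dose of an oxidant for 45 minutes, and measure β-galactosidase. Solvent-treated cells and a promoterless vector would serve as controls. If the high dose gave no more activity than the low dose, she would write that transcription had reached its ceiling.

Measure lacZ mRNA before calling any plateau a ceiling on transcription. In *Mycobacterium smegmatis* given cumene hydroperoxide, activity from an *ahpC*-lacZ fusion understates the mRNA response. With a derepressed, already highly active version of that promoter, activity even slips a little while mRNA edges upward. That finding may not carry over to her system, but if it does, she could see a plateau while transcripts are still increasing. Neither of her controls would expose this.

She should organise the work as follows.

1. Do the inexpensive part first. Divide an extract of untreated, LacZ-expressing cells among the two doses and solvent, incubate for 45 minutes, and assay alongside blanks containing only the oxidant. This shows whether existing enzyme withstands the treatment. In *M. smegmatis* extracts, an hour with hydrogen peroxide, plumbagin or ascorbate lowers its activity.
2. If activity drops, use mRNA. She could try gentler doses and retest, but those would not answer her question about the high dose.
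3. If activity holds, take enzyme and RNA samples from the same treated and control flasks, using at least three independent cultures. An extract says nothing about whether stressed cells can make new enzyme.
4. Run quantitative RT-PCR for lacZ and a reference transcript that stays steady at both doses. Include reactions without reverse transcriptase to reveal contaminating DNA.
5. Calculate ΔCt = Ct(lacZ) − Ct(reference), where Ct is the threshold cycle. Provided amplification is close to fully efficient, fold induction is 2^(ΔCt control − ΔCt treated).
6. Set this beside the fold change in background-subtracted activity per milligram of protein. Agreement counts only when replicates are tight enough to reveal a difference that would alter her conclusion.

If the enzyme passes in both extracts and cells at both doses, she can use it for these 45-minute exposures. If it fails anywhere, she should compare the doses by mRNA.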